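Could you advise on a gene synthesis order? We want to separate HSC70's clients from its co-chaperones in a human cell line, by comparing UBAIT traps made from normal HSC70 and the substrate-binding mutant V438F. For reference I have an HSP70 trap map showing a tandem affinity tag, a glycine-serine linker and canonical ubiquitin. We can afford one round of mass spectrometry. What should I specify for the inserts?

Before copying anything from that map, ask which pieces have a biological meaning of their own. The cell makes no distinction between a domain installed as laboratory equipment and its own copy, and may respond to it when a new fusion places it in suitable surroundings. A design is therefore proven only for the protein it was tried on.

The meaningful piece here is ubiquitin, whose lysine 48 supports chains recognised by the proteasome. HSP70 happens to tolerate it. With HSC70, expect the canonical sequence to give next to no significant interactors, probably because this chaperone's involvement in protein breakdown leads to loss of the bait and everything linked to it. The evidence is from a single line, but your only run is at stake. With an empty reference list, you could not see which partners V438F loses.

Specify K48R ubiquitin in every insert. Order normal HSC70 and V438F as active fusions, the same two with ubiquitin's last two glycines removed (ΔGG), and a ubiquitin-only control. Before booking the instrument, make sure that the normal active bait produces a ladder on a blot and that its ΔGG counterpart doesn't. Budget for about twelve denaturing isolations of each active bait and twelve of each ΔGG control. With K48R in place, you should get a long list, of which roughly half drops out with V438F as likely clients, while the major co-chaperones remain.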